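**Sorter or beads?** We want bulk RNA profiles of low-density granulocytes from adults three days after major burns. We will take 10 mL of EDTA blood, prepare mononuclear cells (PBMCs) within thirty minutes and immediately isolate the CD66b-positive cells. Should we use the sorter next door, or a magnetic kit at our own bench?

**Best answer.** Most people would worry about granulocytes deteriorating in stored blood, but yours barely waits.

My concern is that one marker defines your cells in a severely disturbed system. A marker's reputation comes from the conditions surveyed, and elsewhere other lineages may carry it. In retinal organoids lacking RB1, dividing cone precursors stain for a ganglion neuron marker, so those neurons seem to multiply while their share falls.

You could likewise credit granulocytes with monocyte genes. In sepsis, CD66b beads can collect CD66b-low CD14⁺CD15⁻ monocytic cells from PBMCs alongside CD66b-high granulocytic cells, and both count as pure. For burns this is only a suspicion, but the sorter lets you test it and act on it.

Stain for viability, CD66b, CD14 and CD15, and set positivity with fluorescence-minus-one controls. Plot CD66b against CD14 on live singlets, keeping monocytes in the scatter gate, and collect the CD66b-high CD14⁻ cells.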